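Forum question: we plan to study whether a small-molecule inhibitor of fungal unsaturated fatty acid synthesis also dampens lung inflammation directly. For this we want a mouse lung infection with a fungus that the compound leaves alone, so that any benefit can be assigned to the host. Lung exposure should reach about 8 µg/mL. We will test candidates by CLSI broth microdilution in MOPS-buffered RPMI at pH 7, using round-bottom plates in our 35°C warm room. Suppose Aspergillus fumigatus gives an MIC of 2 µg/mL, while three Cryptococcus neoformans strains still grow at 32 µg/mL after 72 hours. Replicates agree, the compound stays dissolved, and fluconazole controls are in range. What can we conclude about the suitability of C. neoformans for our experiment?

Three Cryptococcus strains grow at four times the intended lung exposure, while Aspergillus is inhibited well below it. That looks promising, but the experiment requires the fungus to be unaffected inside a mouse.

In the well, the compound could precipitate, stick to plastic or decay. It stays dissolved, and the Aspergillus result shows that active drug is available in this format. Seventy-two hours is an appropriate reading time, and agreeing replicates and fluconazole controls make a technical failure unlikely. Fatty acids in the medium could bypass the target, but standard RPMI supplies essentially none. I therefore believe the result under these conditions, although visible growth does not exclude partial inhibition.

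Once the drug reaches the cell, its effect depends on how much disturbance of lipid synthesis the membrane can tolerate. That may change when the yeast moves from plate to lung. The two-degree temperature rise is small, though it adds some stress. Host lipids might rescue the fungus, which would only help your design.

The gas is a larger difference. A warm room contains ordinary air, with about 0.04% carbon dioxide, whereas lung tissue sees roughly 5%. Carbon dioxide enters membranes and also becomes bicarbonate, which feeds fatty acid synthesis and cryptococcal signalling. Host levels are a stress for this yeast, and adapting plausibly requires membrane remodelling. An inhibition that is tolerable in air could therefore restrict growth in the lung, and you would wrongly credit the resulting fall in inflammation to the host. MOPS controls pH but does not reproduce that exposure.

I conclude that C. neoformans is insensitive in air, and that its suitability is still unproven. Before using mice, I would repeat the dilution series at 37°C in 5% carbon dioxide alongside air, with pH matched, measuring growth against drug-free wells in each atmosphere. I would proceed only if growth is essentially unaffected at and somewhat above 8 µg/mL. I am sure the present assay leaves this open, but sensitisation is a reasoned risk that may well not materialise.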